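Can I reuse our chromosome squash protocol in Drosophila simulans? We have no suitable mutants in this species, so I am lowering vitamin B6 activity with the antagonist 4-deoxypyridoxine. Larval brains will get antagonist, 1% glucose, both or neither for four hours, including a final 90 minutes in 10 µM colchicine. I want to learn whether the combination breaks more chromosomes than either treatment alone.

Aberration counts come from cells that stall in mitosis after losing their spindles, so your supply of spreads depends on colchicine working in each group. It can partly fail when B6 metabolism is impaired and glucose is added. In pyridoxal kinase mutant brains, well over a third of dividing cells then hold on to their spindles, although controls arrest properly.

Whether your antagonist does this in simulans is unknown. Stain colchicine-treated brains from each group for tubulin, determine the proportion of mitoses with spindles, and watch for anaphases. If arrest is complete, reuse your protocol.

Otherwise, try 1.7 mM tyrosine for the entire four hours, dissolving it in warm saline and cooling before serum goes in. In the mutants it approximately halves resistance without noticeably shifting breakage. Verify both effects by comparing your combined treatment with and without tyrosine. If they hold, add it to all groups and score aberrations per 100 metaphases.

Save pyridoxal phosphate for rescue controls, since it can improve arrest while suppressing the very breaks you are studying.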